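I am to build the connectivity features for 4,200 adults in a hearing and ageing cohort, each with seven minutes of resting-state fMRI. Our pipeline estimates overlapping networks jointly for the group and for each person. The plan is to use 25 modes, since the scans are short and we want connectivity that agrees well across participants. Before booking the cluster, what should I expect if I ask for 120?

My instinct says noisier edges, but with stochastic PROFUMO and this many adults, 120 modes can make connectivity far more alike across people, even with short scans. Coarse modes merge distinct signals, so perhaps separating them removes spurious edges. Or perhaps people just shrink harder toward the group prior. I cannot read agreement as accuracy.

I need both fits, then, and should book days. I will use the stochastic version, because the classic one can eliminate all but about 40 modes. That alone may not save the extras, so I must count non-empty, non-artefactual modes at group and subject level. If few survive, I will review smoothing and any subject-level SVD reduction, or stay at 25.

Next I will pair the maps, keep matched and added modes, and compute Fisher-transformed partial correlations with a Tikhonov parameter of 0.01. That penalty and my selection rule are workable rather than proven. Reaction time plays no part in our hearing analysis, so I will predict it from each fit by cross-validation and take the better predictor.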